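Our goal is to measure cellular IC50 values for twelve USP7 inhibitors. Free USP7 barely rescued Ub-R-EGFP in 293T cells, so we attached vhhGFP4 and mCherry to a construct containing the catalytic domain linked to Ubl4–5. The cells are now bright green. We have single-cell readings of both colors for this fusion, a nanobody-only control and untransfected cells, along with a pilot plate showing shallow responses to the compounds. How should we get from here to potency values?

Begin with the sources of fluorescence. At a given expression level, let N be the signal with nanobody alone, P the extra stabilization from attaching an inactive enzyme, and C the contribution of catalysis. If a drug removes a fraction i of that contribution, then

G = N + P + (1 − i)C.

Subtracting the nanobody control leaves P mistaken for activity. With tightly binding vhhGFP4, dead USP7 rescues almost as well as active USP7, so C is tiny and even i = 1 changes little. Subtracting N + P leaves almost no window. The remedy is to weaken binding until rescue needs catalysis.

1. Make R35Q in vhhGFP4, changing the arginine immediately before the conserved framework 2 tryptophan. Keep the order nanobody, mCherry, USP7. Expect to lose about half the active rescue but nearly all the nanobody's own stabilization. E103Q is a fallback. Do not combine them, because useful recruitment disappears.

2. Transfect each variant with active USP7, dead USP7 and no enzyme attached.

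3. Because rescue depends on expression, bin cells logarithmically by mCherry and fit mean EGFP against mean mCherry with a four-parameter logistic curve. Interpolate M, the mCherry level that crosses an EGFP threshold set from untransfected cells. A construct needing twice the expression is half as effective, so relative activity is M(reference)/M(test).

4. Choose the variant with the best separation of active from dead that still gives a strong signal. A bright dead fusion needs weaker binding, while an active fusion resembling free USP7 needs stronger binding. Confirm that FT671 lowers EGFP.

5. Treat stable pools with dilution series for 16–24 hours. Fit EGFP relative to untreated cells against concentration to obtain each IC50, and counterscreen against tethered USP28.

The physical cause of P is unproven, though shielding is plausible. Your values will describe truncated USP7 acting on an artificial K48-linked substrate, and may be hundreds of times weaker than biochemical potencies.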